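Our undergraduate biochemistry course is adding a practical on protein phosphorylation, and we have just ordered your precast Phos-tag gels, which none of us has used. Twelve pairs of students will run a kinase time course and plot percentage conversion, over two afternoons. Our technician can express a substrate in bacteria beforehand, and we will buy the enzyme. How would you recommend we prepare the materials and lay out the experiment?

I'd use the PKA catalytic subunit and a small substrate with one phosphorylation site, so students measure just two bands. A His-tagged SUMO or GST fusion carrying the Kemptide motif is a sensible choice. Shifts vary between proteins, so have your technician pilot the whole experiment on the gels you ordered.

Prepare about 2 mg of substrate, exchange it into 25 mM Tris pH 7.5 with 50 mM NaCl, and freeze aliquots. Avoid EDTA, phosphate and high salt, which distort Phos-tag bands, and check the enzyme's storage buffer too. In the pilot, try threefold enzyme dilutions to find one giving half conversion at about 10 minutes. Also check that the substrate alone gives one band, since some proteins come out of E. coli partly phosphorylated. If there is a slower band that alkaline phosphatase removes, treat the batch and repurify it to remove the phosphatase. Keep some fully phosphorylated product as a standard, and a spare time course for pairs whose reactions fail.

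On the first afternoon, each pair sets up 100 µL containing 0.2 mg/mL substrate, 50 mM Tris pH 7.5, 10 mM MgCl2, 1 mM DTT and kinase at 30 °C. They remove a zero sample, start with 0.2 mM ATP, and sample at 2, 5, 10, 20, 40 and 60 minutes. Each 10 µL sample goes into a prelabelled tube holding 10 µL of EDTA-free 2× SDS sample buffer, and is heated at 95 °C for three minutes and frozen. Include a 60-minute control without kinase.

On the second afternoon, they load 10 µL per lane, about 1 µg, plus the standard. That makes nine lanes per pair, so allow twelve gels and about four for pilots and spares, and check that you have enough compatible tanks. Omit prestained ladders, which can warp lanes, and fill empty wells with sample buffer. Follow the gel insert for running conditions, allowing roughly 90 minutes, then use a rapid Coomassie stain.

Students can measure unsaturated images in ImageJ and plot the upper band as a percentage of both bands combined, which cancels loading errors. They should subtract any percentage already shifted at time zero, so the plot shows only what PKA added. If time is tight, stain overnight and send them the images.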